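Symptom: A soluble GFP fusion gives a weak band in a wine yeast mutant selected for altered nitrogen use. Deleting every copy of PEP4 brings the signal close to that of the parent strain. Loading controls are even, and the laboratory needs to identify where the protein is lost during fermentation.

Cause: This pattern arises when undigested cargo collects in vacuoles, but also when protein is spared in the cytoplasm. Altered nutrient signaling is a possible, unconfirmed reason for the latter. Band intensity cannot separate the two.

Action: Counterstain vacuoles with CMAC and locate the recovered fluorescence. Test the protease-competent mutant for luminal GFP and a free GFP band around 27 kDa. Compare mobility across strains, including phosphatase-treated samples, as reduced phosphorylation points upstream. Record vacuolar degradation only if the fusion accumulates there and GFP release needs Pep4. Otherwise, record the location as undetermined.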